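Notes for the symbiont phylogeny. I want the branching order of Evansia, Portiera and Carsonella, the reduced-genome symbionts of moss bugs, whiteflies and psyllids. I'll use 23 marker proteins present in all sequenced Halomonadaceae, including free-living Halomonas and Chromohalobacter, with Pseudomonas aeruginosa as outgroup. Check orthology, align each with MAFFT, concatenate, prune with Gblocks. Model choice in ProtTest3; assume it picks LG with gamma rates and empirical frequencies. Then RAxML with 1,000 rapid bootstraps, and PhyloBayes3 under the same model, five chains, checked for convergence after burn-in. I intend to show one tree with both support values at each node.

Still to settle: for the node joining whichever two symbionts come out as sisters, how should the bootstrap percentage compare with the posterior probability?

The two values measure different things. The bootstrap records how often a grouping survives resampling of sites, while the posterior gives its probability assuming the model is correct. Across thousands of concatenated positions, a modest likelihood advantage can push the posterior close to one while many resampled alignments still favour another tree.

The main concern is that the symbionts evolve much faster than their free-living relatives, and their AT-rich genomes bias amino acid composition. LG with gamma rates and one set of frequencies does not capture that shift, so the most extreme pair could attract each other. This could well be strong enough to determine the pairing. Both analyses share the alignment and model, however, so it would push them towards the same answer and gives no reason for their usual ordering to reverse. Their agreement would not cancel the bias.

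The posterior should therefore equal or exceed the bootstrap proportion, probably reaching 0.95 to 1.00, with the bootstrap lower or also at its ceiling if the signal is strong. Showing both is reasonable, but they are not independent confirmation. Before the pairing is treated as historical, it should survive amino acid recoding and a site-heterogeneous model such as CAT-GTR.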